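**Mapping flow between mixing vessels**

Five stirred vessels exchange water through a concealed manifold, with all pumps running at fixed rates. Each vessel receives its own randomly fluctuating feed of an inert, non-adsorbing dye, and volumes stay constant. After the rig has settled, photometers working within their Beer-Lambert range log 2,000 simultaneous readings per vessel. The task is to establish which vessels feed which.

Use partial directed coherence (PDC). Fit a multivariate autoregressive model, choose its order by the Bayesian information criterion, and test each link against at least 100 phase-randomised surrogates.

Where some couplings are nonlinear, PDC can fill a network with false links that pass this test, although laboratories' findings differ. Here, fixed flows carry inert dye in proportion to its concentration, and absorbance is proportional too. The system is linear and stochastic, so no nonlinear cross-check is needed. Confirm the false-positive rate on simulated vessels with known plumbing, then report the PDC network.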